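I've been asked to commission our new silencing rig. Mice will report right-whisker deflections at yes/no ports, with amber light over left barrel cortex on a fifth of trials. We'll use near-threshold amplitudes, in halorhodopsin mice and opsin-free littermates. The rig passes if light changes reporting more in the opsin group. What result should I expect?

One manipulation could be doing two jobs here, and whenever that happens, the intended job tends to get credit for both. Besides weakening the whisker signal, silencing one hemisphere can tilt the decision, probably by upsetting competition between the sides. The tilt runs toward "no" with contralateral light and toward "yes" with ipsilateral light. Not every lab finds this, and I'd have to check it with each side and both together before estimating a sensory contribution.

But does the split matter for passing the rig? Weaker sensation and a tilted decision would both be opsin-dependent changes in reporting. Either meets the criterion, and both point the same way here.

I expect fewer "yes" answers under light in the opsin mice, and little change in their littermates. I'll keep the one-sided design, calculate each animal's light-on minus light-off difference, and compare the groups.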